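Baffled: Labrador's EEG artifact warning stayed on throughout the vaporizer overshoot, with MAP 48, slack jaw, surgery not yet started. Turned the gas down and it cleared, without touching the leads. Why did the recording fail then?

Most likely the recording was fine, and the EEG was so suppressed that the monitor mistook it for a bad signal. SedLine sometimes does this in dogs, though other monitors may differ. An overshoot deep enough to give a MAP of 48 can produce burst suppression or a nearly flat trace, and the low pressure may have contributed. Clearing as the gas came down, with the leads untouched, fits that well. A slack jaw and no surgery make muscle activity and cautery unlikely.

The exact trigger is uncertain, so pull the raw trace from just before the warning until it cleared, alongside the ECG, suppression ratio and muscle activity.

- A nearly flat line with normal impedance and little muscle activity suggests suppression, perhaps flagged because background noise dominated what remained.
- Small, regular deflections in time with the heartbeat mean ECG or pulse artifact dominated once the brain signal faded.
- Flat stretches broken by large bursts indicate burst suppression, with either part possibly triggering the warning.

Suppression building beforehand, then bursts merging into continuous activity as the warning cleared, would largely confirm it. If you instead find continuous EEG buried in hum, check impedance and whether a warmer or pump was switched at the same time. Without a saved trace, compare the warning with end-tidal agent and the suppression ratio just before and after. I wouldn't repeat the overshoot to test it.

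Next time, treat an artifact warning in a deeply relaxed, hypotensive dog as possible excessive depth before adjusting the leads. View the raw EEG at high sensitivity, turn the vaporizer down, and raise oxygen flow so that the circuit concentration falls sooner. Aim for a MAP above 60 to 70, with fluid or inotropic support if it doesn't recover promptly. A reminder to reduce the vaporizer after induction helps, as the unstimulated prep period is when overshoots are easiest. Don't rely on the warning as a depth alarm, because heavy suppression can also occur with very little artifact flagged.

If these data are for analysis, label that stretch as suspected suppression and score it by eye. Discarding it as artifact would remove the deepest period and make the anesthetic look lighter than it was.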